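Two separate peaks on a sizing column might persuade you that gephyrin and collybistin, two synaptic proteins, don't bind. But that is what clean gephyrin trimers and shortened collybistin give in plain buffer. Supply brain lipids or larger gephyrin assemblies and a complex appears, probably because gephyrin can then make a necessary contact with itself.

Now take a peptide displayed to T cells. Trim away residues lying a little ahead of its binding core, and stimulation can fall although the core is untouched, possibly because they helped to keep it seated. Both experimenters have discarded support that looked dispensable.

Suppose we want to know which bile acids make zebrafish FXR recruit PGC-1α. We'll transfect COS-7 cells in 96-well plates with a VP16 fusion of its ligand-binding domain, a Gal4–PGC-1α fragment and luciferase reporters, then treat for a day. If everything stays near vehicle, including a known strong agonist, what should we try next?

Again we've kept the binding pair and neglected its surroundings, so we risk mistaking an unsupported interaction for an absent one. Our equivalent of the lipids or the flanking residues is RXR, with which FXR dimerises. We might wrongly announce that the fish receptor ignores PGC-1α.

In HeLa cells, an FXR two-hybrid assay can need added RXR even with a potent agonist, and even though Gal4 holds the DNA. Native RXR is probably insufficient. With a different species and cell line, we have to check. So repeat with and without unfused RXRα plasmid, titrating around 5 ng per well and balancing with empty vector. Include vehicle and strong and weak agonists. If a response emerges, confirm that it needs FXR by substituting empty VP16 vector, and keep the lowest RXR dose that gives it reproducibly.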